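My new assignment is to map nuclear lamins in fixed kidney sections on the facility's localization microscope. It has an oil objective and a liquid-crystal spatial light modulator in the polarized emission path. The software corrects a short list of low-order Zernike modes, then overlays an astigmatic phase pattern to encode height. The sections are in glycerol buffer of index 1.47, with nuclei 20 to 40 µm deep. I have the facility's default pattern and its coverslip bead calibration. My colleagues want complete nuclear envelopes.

Does using a modulator change anything? The aberration comes from the mismatch between oil and sample, and our software removes only low orders. Higher-order spherical aberration will therefore remain, just as with a deformable mirror. It grows with depth and weakens ellipticity, so the default pattern could turn a nucleus into a stack of flattened rings.

A deep calibration alone would leave me with poor precision, since z error is about the uncertainty in the width difference, wx − wy, divided by the curve's slope. I have to restore that slope by strengthening the astigmatic pattern as I focus deeper.

First I will measure the reference curve of wx − wy against z at the coverslip. Next I will build a vectorial simulation that includes our polarizer and the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. The depth is d, the sample and oil indices are ns and ni, and ρ is normalized pupil radius, with NAρ kept below ns.

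At each depth I will refocus and subtract exactly the modes on the software's list, leaving everything else in. I will then sweep the astigmatism, run the spots through our fitter and save whichever amplitude best matches the reference. Values from a different microscope would not transfer.

For each nucleus, I will measure depth, pre-correct spherical aberration, optimize on the blinking signal and overlay the saved amplitude. Then I will acquire overlapping planes, read z from the matched curve, correct drift and focal shift, and merge.

I am extending an approach established with mirrors, so I should test it here first. Spots must stretch in perpendicular directions on either side of focus, and stage steps scaled for focal shift must be recovered. Neighbouring planes should place the same patch of envelope at the same height.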